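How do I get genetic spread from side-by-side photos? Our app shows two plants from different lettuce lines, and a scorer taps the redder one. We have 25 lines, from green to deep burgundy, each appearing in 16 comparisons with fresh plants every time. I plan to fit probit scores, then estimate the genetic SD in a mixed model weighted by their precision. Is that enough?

Comparisons reveal distance only through upsets. Your reddest and greenest lines will have almost none, so their scores get enormous variances and negligible weight, biasing the genetic SD downward. Keep those lines and collect more comparisons, or report just their order. For three-way rankings, about 30 replicates generally suffice until genetic SD reaches twice residual SD, after which over 100 may be needed. Those figures aren't established for pairs, so simulate your design, including SDs above your estimate, rerun both fits, and increase replication until the bias is acceptable.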